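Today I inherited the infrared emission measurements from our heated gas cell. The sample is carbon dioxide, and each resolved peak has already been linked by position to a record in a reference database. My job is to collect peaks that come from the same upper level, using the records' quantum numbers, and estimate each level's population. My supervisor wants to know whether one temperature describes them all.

A quick grouping could credit emission to the wrong levels. Database records can have the right position, intensity and lower state yet the wrong P/Q/R letter, and hence the wrong upper J, so matching my peaks proves little.

I will first pair the records with their parent list by lower-state assignment, wavenumber and tabulated intensity. Where upper labels differ, I will test E″ + ν against trusted energies and repair branch and parity before grouping. I have no evidence that this molecule is affected, so the number of disagreements will decide whether repairs are needed.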